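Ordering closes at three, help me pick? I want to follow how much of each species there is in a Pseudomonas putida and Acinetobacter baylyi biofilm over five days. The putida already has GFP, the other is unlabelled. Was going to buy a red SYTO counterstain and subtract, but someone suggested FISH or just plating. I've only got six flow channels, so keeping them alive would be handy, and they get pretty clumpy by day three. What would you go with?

I'd order the red SYTO, but use it as an endpoint stain and back it up with plating. SYTO 62 is a good choice if you have a 633 or 640 nm laser, because it separates well from GFP. Repeated staining can affect growth, so I wouldn't count on it for following the same live channels.

Image GFP and transmitted light in every remaining channel daily, then sacrifice two each on days one, three and five. Start with about 5 µM dye for 30 minutes in the dark with the flow off, rinse gently and scan the colours sequentially. Two channels per time point is thin, so plan to repeat the run.

Rather than subtracting intensities, make masks and count red cells without GFP as Acinetobacter. The catch is your clumps. GFP needs oxygen to mature and can be dim in the cores, so putida there may be misassigned, while poor dye penetration can hide either species. Check side views, and stain a putida-only biofilm grown in a glass-bottomed dish to see how much falsely scores as Acinetobacter.

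After imaging, flush out each channel vigorously, disperse the clumps by vortexing and brief bath sonication, and plate dilutions on LB at 30 °C. Green and nonfluorescent colonies give you an independent ratio. Check under the microscope that the channel is clear and the clumps have broken up.

FISH is better if you need firm identities inside the clumps, but it requires fixation and some optimisation, so I'd hold off today. If following both species live is essential, tag the Acinetobacter with mCherry. Strain ADP1 is naturally competent, which makes that fairly easy, though allow a couple of weeks.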